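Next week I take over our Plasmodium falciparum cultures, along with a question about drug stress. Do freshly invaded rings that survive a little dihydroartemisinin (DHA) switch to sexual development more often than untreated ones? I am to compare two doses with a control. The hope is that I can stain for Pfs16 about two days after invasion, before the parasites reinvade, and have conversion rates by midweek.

The drug and the stain would fall within a single cycle, and that changes what I need to count. In NF54-10.3-Tom rings given subcurative DHA at 1–6 hours old, a larger share stain for Pfs16 in that cycle, although reporter and Giemsa counts hardly change. The reason is unknown, and the readouts differ in timing and technique. With any other line, I would still want to check before relying on the antibody. A midweek answer could announce an increase that the gametocytes never bear out.

My schedule therefore has to run longer.

On day 0, I will divide synchronised early rings into no-drug, 5 nM and 10 nM arms, treat for three hours and wash. Most parasites should survive that.

On day 1, I will read total parasitaemia in every arm before schizont rupture. From then on, the medium will contain 50 mM N-acetylglucosamine so that the asexual parasites cannot multiply.

For the requested staining, I will set aside aliquots without N-acetylglucosamine. They will get 80 nM ML10 from 30–35 hours after invasion to block egress, and I will smear them at 48–53 hours.

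On day 4 comes the measurement that matters most, which is gametocytes per red cell on Giemsa smears. I will calculate 100 × day-4 gametocytaemia / day-1 parasitaemia for each arm. The gametocytaemias belong in the report too, since the higher dose could raise the percentage just by shrinking its denominator.

I should remember that artemisinins can kill immature gametocytes before I see them. Reading a gexp02 reporter at 30–40 hours would help separate conversion from that loss, but it takes a transgenic line, and neither option is established as more accurate.

I will tell the group to expect conversion rates after the day-4 smears. Should only the antibody show an increase, my conclusion will be that marker positivity rose and increased conversion remains unconfirmed.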